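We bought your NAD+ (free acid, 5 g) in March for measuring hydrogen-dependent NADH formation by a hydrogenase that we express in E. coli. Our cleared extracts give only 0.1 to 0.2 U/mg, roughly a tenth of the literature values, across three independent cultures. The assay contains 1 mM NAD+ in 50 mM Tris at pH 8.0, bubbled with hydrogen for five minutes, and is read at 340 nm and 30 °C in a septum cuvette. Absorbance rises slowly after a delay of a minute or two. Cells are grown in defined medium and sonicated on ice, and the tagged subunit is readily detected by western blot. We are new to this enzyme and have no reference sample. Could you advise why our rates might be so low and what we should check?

My best bet is that much of your enzyme is incompletely matured. A western blot detects the subunit whether or not it contains the nickel and iron centre. The NAD+ is an unlikely cause, and 1 mM free acid will barely shift your buffer's pH.

Check the assay first, since that takes only an afternoon. The delay is typical of oxidised enzyme being reactivated, so add 5 to 10 µM NADH, preincubate the extract under hydrogen for five to ten minutes, and start with degassed NAD+. Include 1 to 2 µM FMN to replace lost flavin, and use the steepest linear slope. Residual oxygen also lets the extract consume NADH, which you can test by following 0.1 mM NADH under nitrogen.

If rates stay low, look at the cultures. Defined medium needs added metals, so compare your recipe with one containing 100 µM ferric ammonium citrate and 1, 5, 25 or 100 µM nickel chloride. BL21(DE3) takes up nickel particularly poorly, but for the soluble Cupriavidus enzyme with its own HypA and HypB in M9 autoinduction, 1 µM can suffice and 25 to 100 µM can lower activity. The best dose differs between labs, so use the lowest that gives you full activity. Confirm that you are coexpressing the enzyme's own hyp genes and its specific protease (HoxW for the Cupriavidus enzyme, where HypX also helps in aerobic cultures). Induce gently at 22 to 25 °C for 24 to 40 hours, preferably by autoinduction since IPTG can give inactive enzyme, and blot both pellet and supernatant to check solubility.

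The remaining possibility is damage during extraction. Sonicate briefly in 50 mM potassium phosphate at pH 7.0, ideally under argon with 50 mM succinate, and assay the same day. Avoid sodium salts, which inhibit some of these enzymes.

The quickest way to narrow things down is to measure hydrogen-dependent reduction of 2 mM benzyl viologen at 578 nm, anaerobically, against an empty-vector extract. Good activity there with poor NAD+ reduction points to the flavin or diaphorase subunits, while low activity in both points to maturation. If nothing helps, request a reference strain from the authors you are comparing against, and check that their figures describe crude extract at the same temperature.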